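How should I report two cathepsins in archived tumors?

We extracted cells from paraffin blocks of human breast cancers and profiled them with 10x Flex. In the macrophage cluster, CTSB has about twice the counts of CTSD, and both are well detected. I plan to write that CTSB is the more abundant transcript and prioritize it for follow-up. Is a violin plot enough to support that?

Best answer: No, because probe performance alone could produce a twofold gap. A Flex gene count usually adds up three probe pairs, and one can outproduce another by over a hundred times, even for an abundant transcript. If CTSD has one effective pair and CTSB has three, your order could be wrong.

Subset the raw probe-by-barcode matrix to real cells, pool the tumors, and find each probe's mean with zeros included. Divide each mean by the largest for that gene. These ratios show how many probes really support each total.

Then try excluding ratios below 0.2. In each cell, add the remaining counts, divide by the number of probes kept, and normalize afterward. Use the same probes for every tumor, and repeat at 0.1 and 0.3. Make sure the leading probes light up the expected cells, since a bright probe may be off-target.

Whether this improves accuracy is still unknown, so compare it with the default result. If the order changes, call it unresolved. Even a stable order is not an absolute measurement of transcript abundance.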